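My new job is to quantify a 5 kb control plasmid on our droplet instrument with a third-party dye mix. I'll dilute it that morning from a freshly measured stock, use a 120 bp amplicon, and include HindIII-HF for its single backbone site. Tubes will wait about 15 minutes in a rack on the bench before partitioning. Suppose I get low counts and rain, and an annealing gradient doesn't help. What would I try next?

Loss from dilute plasmid during storage is what everyone would suggest, but these dilutions will be only hours old.

Going through the steps, I find one that I credit without ever observing it. An enzyme is supposed to act in a solution formulated for a different enzyme, well below its rated temperature. Anything run that way may be incomplete, and because the symptoms appear downstream, the downstream step gets the blame.

If my plasmid is still supercoiled when the droplets form, it may amplify late or not at all. That would explain both the rain and the shortfall. I could waste a week redesigning sound primers, or assign the control too low a value.

I know that HindIII-HF and BamHI-HF leave plasmid mostly uncut at room temperature in QX200 EvaGreen Supermix, yet cut at 37 °C, while ScaI-HF manages without warming. With no explanation for that, I can't assume that my mix behaves alike. I need to look at this exact combination.

So the next experiment is a four-lane gel. Two lanes get 22 µL reactions in my own mix, each with 5.5 U of enzyme and about 140 ng of plasmid, after 15 minutes in the rack or at 37 °C. The others get untreated plasmid and a digest in the enzyme's buffer. Successful cutting should give the linear 5 kb band. If only the warm tube does, I'll incubate before partitioning. If neither does, I'll change enzymes, or digest separately and dilute into the mix.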